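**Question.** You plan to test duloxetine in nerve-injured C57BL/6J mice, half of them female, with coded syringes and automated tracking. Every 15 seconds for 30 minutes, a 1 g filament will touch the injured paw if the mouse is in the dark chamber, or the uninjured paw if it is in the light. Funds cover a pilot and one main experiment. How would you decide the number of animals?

**Model answer.** Observer bias is a common concern in behavioural work, but coding and automated tracking address it here.

A sample-size calculation needs an expected effect, and a single figure assumes that everyone in a mixed population can show it. When one portion cannot, the overall effect shrinks in proportion to that portion's share. Thawed cartilage microtissues illustrate the arithmetic: their surface cells can die while overall viability stays high, because the unharmed interior dominates the count.

Here the unchanged portion may be the females. With this protocol, vehicle males can move progressively into the light while vehicle females do not. The evidence is slight and the cause unknown, but without avoidance there is nothing for duloxetine to reduce. The pooled effect would be halved, requiring roughly four times as many mice at the same variance. Even that larger experiment would reveal nothing about relief in females.

I would therefore use the pilot to confirm vehicle avoidance separately in each sex before calculating numbers. Total time in light can conceal the difference, so I would measure each mouse's shift, the last five-minute percentage minus the first, and inspect the mean, its confidence interval and how many mice rise. For each passing sex, I would size the drug-vehicle comparison from the variability of those shifts, planning to pool only if both pass and behave alike. For a failing sex, I would try to validate stronger stimulation or prior chamber training, and treat its drug result as inconclusive until its controls avoid.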